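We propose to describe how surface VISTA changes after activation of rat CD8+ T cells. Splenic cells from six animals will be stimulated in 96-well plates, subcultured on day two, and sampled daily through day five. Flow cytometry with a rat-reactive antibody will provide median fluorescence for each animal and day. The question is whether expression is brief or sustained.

The analysis must separate time since activation from the effect of subculture. Activated mouse CD8+ cells in 96-well plates lose surface VISTA within a day of dilution below about 3 × 10⁶/mL, whereas dense cultures retain it for three days or longer. The effect is not established in rats, but it could make sustained expression appear brief.

On day two we will confirm staining, then divide each positive culture. One portion will remain at 3 × 10⁶ live cells/mL in its own medium, and the other will receive the routine split. We will compare live-cell intensity above isotype background within each animal after 24 hours and on day five.

Why density matters is unsettled even in mice. Conditioned medium and oxygen depletion are candidates, and our comparison cannot distinguish them. That uncertainty leaves the design intact but adds two precautions: feeding by partial exchange and restaining the following day.

If the dense reference fades, we will review staining, activation and handling before interpreting it. If both portions stay equally positive, we will use the routine series. If split cells are dimmer, we will report the dense time course and state its density.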